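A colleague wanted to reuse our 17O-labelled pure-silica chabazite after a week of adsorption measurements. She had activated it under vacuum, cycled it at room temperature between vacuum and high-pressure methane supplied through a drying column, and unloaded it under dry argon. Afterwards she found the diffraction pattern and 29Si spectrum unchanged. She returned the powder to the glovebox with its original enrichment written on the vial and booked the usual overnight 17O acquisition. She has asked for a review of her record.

Her handling is sound, and the booking can stand.

The question to ask of any recovered, oxygen-labelled zeolite is whether it has been in liquid water. Such contact can replace from about a tenth to a half of the framework oxygen during a week of stirring, even in hydrophobic material with no detectable silanols. Because the bonds re-form, clean structural data would not establish that the label had survived.

This sample met only vacuum, dried methane and dry argon. None supplies oxygen to exchange with the framework, and raising the methane pressure does not change that. Its history therefore supports keeping the original enrichment on the vial. Her diffraction and 29Si measurements answer the remaining question, which is whether pressure cycling damaged the solid, and they show no sign that it did.

She should pack the usual mass, use the established acquisition settings and expect about the same signal-to-noise ratio as before. There is no reason to recalibrate the enrichment or add scans. The record can be signed off and the remaining powder kept in dry storage.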